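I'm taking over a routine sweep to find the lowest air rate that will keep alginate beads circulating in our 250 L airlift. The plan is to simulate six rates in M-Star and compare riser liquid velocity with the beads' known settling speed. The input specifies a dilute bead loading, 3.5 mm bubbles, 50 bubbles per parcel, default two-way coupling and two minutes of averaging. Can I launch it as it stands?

The answer rests on a speed, and the bodies that generate that speed are being computed in batches. Getting their total number right doesn't ensure that their total push is right. If a batch is credited with only some of its members' force, it takes extra input to reach any given speed.

M-Star's default credits a parcel with the square root of its bubble count, so I'd be getting about a seventh of the force. In a pilot airlift that means roughly half the circulation. I would conclude that the beads need much more air than they do, and we'd waste gas and knock them about needlessly. A glance at kLa wouldn't catch it, since that moves by only a few percent.

So the file needs changing first. I'll check the third-law coupling exponent and replace 0.5 with 1, which restores individual-bubble velocities at this scale. I'll note in the file that it may be unstable in a production vessel. Parcels of 50 can stay. At the lowest air rate, where bubbles are fewest, I'll also track them singly and compare mean velocity and holdup. If those agree, and match measurements on the rig, I'll launch the remaining rates.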